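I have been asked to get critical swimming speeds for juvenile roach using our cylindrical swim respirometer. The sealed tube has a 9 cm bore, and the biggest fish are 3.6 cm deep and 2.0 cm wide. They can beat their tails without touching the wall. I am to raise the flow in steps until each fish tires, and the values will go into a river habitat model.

A quick run could understate these fish's ability by a fifth or more. Their cross-section, π × depth × width / 4, is 5.65 cm², blocking 9% of the bore. That passes the 10% convention, yet water accelerates around the body and strokes shorten despite tail clearance. The standard blocking correction would restore only about a fifth of the loss.

I need roughly 2% blockage: diameter = √(depth × width / 0.02), or 19 cm. Below 5% is my precautionary fallback. These limits come from another species, so I will check any narrower tube against the wide one.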